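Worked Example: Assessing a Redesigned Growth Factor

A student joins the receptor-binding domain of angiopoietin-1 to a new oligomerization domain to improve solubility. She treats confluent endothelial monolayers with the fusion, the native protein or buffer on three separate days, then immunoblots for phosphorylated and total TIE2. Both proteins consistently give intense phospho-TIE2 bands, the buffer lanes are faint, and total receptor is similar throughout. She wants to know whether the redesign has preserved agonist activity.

She should quantify the bands, normalize to total receptor, and conclude that the fusion is an agonist at this dose. Extra work is needed when a poorly assembled ligand leaves the blot near baseline, since a small activated pool at cell contacts can be lost among the remaining receptor. In that event, the ratio of phosphorylated to total TIE2 must be measured in stained junctions before activity is ruled out. Here the response is already intense in the whole lysate. Microscopy would not change the answer, and routine densitometry completes the job.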